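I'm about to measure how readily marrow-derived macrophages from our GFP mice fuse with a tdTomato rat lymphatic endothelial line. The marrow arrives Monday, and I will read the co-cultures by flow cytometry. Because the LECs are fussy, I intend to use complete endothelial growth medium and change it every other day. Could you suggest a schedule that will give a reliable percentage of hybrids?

Two-color cells build up in these cultures mainly after serum is removed. Regular feeding with complete endothelial medium would probably suppress them, although that medium is untested and deserves a side-by-side pilot.

Fresh marrow fuses poorly, so give it CSF-1 for three days, then CSF-1 plus IL-4 for three more, each at 10 ng/mL. Seed 1:1 with LECs, close enough to touch, in DMEM with 10% FBS overnight.

Then make the decisive change. Wash three times in DPBS lacking calcium and magnesium, and move to low-glucose DMEM with 1% fatty-acid-free, low-endotoxin BSA. Withhold serum and endothelial growth factors for five days, harvesting replicate wells daily.

Among live singlets, report 100 × double-positive cells / all tdTomato-positive cells. Expect something like one in ten by the end, and very few in a control left in 10% FBS.

Check survival in starved monocultures and mix them at harvest to establish background. Because engulfment mimics fusion, confirm shared cytoplasmic labels and multiple intact nuclei under the microscope.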